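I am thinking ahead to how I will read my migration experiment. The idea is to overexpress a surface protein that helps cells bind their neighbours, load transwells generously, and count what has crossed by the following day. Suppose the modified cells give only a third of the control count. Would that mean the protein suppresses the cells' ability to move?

A transwell count depends on crowding and elapsed time as well as on movement, and those conditions can change which line comes first. C4-2 cells overexpressing L1CAM are the example I know: they migrate less than controls in a dense, long assay, probably by holding each other back, but more in a sparse, short one. Whether my protein does this is something I need to check.

So my supposed result would mean only that fewer cells crossed under that protocol. To say more, I need two protocols in parallel, each with controls. On 24-well inserts with 8 µm pores, one gets 2 × 10⁵ cells for 16 hours. The other gets 2 × 10⁴ and ends early, at a time I have piloted for countable migration in both lines.

Two low test-to-control ratios would let me report reduced migration in both settings. Opposite ratios would mean reporting both as dependent on conditions, with single-cell tracking before any statement about individual motility. I will include the sparse, short arm from the start.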